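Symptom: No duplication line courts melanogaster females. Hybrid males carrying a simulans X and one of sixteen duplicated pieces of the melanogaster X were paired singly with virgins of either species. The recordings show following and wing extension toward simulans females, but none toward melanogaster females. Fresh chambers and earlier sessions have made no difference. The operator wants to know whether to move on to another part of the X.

Courtship of a strongly rejected female can stay at zero even when a segment has changed male preference. Rejection probably depends on several cues, and one segment cannot override them all.

Repeat the screen with F1 females, which carry 7,11-heptacosadiene but are less strongly rejected. Breed them by confining melanogaster virgins a few hours old with twice as many week-old simulans males. First confirm that segment-free hybrids sometimes court them but favor simulans females, and that hybrids with the whole melanogaster X reverse this ranking.

Assign about 80 males per line to F1 females and 80 to simulans females. Count those courting in at least three of 30 minutes. Within each line, subtract the simulans fraction from the F1 fraction, and seek positive differences using Fisher's exact test with Holm correction. Use the other lines as the reference, since carriers may court less than half as often as segment-free males.

Experience with this remedy is limited, so verify hits using pheromone-perfumed and solvent-treated simulans females. Negative regions remain possible candidates, because duplications miss recessive alleles.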